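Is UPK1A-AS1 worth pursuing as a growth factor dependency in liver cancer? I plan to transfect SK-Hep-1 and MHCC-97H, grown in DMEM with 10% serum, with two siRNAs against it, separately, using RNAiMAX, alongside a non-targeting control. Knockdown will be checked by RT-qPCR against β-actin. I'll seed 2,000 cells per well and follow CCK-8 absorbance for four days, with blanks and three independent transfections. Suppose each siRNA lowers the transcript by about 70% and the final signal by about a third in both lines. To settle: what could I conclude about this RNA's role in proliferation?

My first thought is that an siRNA can repress unintended transcripts through its seed sequence, and slower growth is a common result. To explain these data, though, both siRNAs would have to hit other growth genes, to a similar degree, in both lines. Provided their seeds differ, that is possible but much less likely than an effect through their shared target. Because this is an antisense RNA, I'd also check that neither duplex overlaps the mature UPK1A message, which a passenger strand could silence.

Next I consider what the handling does. RNAiMAX and duplex RNA can stress cells, especially when sparsely seeded, but the non-targeting control gets the same lipid, RNA dose, medium and plastic. The damage would have to be sequence-specific and shared by both siRNAs, which seems unlikely at ordinary doses. Serum could cushion a growth defect, but would hardly create one. Likewise, β-actin would have to rise about threefold to fake a 70% knockdown, which would show in its Ct values at equal RNA input.

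Finally, CCK-8 reports dye reduction, so I ask whether each cell could simply be a third less active metabolically. The blanks handle colour from the medium, the brief dye exposure is matched, and 2,000 cells per well should leave reasonable room for growth. If the curves start together and separate progressively, fewer cells is the likelier explanation, and a direct count would confirm it.

I would conclude that UPK1A-AS1 supports the growth of these two lines in culture and is worth pursuing. The effect is moderate, roughly 0.6 of a doubling lost over four days, and could reflect slower division or more death. It doesn't yet establish an absolute dependency, a link to growth factor signalling or generality across liver cancer, particularly as SK-Hep-1 has an endothelial-like origin. I'd follow with EdU incorporation, a cell death assay and rescue with an siRNA-resistant transcript.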